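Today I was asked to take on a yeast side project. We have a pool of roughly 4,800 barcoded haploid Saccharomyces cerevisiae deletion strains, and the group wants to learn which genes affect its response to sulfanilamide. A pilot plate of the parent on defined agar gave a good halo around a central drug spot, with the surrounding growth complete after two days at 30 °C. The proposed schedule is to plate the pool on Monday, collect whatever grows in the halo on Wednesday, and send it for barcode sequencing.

Wednesday is the part I need to change. The pilot shows how quickly yeast grows where drug is scarce, but I need to know how quickly a resistant mutant grows where drug is plentiful. Sulfanilamide is a sulfonamide, and E. coli deletions that resist this class can take about a week to show inside the zone. They can grow normally without drug, so checking our strains on plain agar would not warn me. I have no established endpoint for yeast and will have to find one.

First, I will check numbers. Cells per strain under selection equal (cells plated / strains) × (selective band area / plate area). Ten million cells on a 10 cm plate, with a band of about 200 mm² inside the halo edge, gives around 50. I should check that band against our own halo. Good coverage still cannot make a slow colony visible sooner.

Second, I will spread parent-only plates on the same day and keep them for just as long, with all plates protected from drying. They will show how much late growth comes from spontaneous mutants or weakening drug.

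Third, and most important, I will photograph on Wednesday and put everything back. An empty halo then is an unfinished result. I will count daily for at least a week and pick once the excess of pool colonies over parent colonies stops rising, going longer if it is still climbing.

Fourth, I will read barcodes from up to about 48 colonies per plate, requiring two separate colonies for each gene.

Fifth, I will dilute each candidate 1:500 into the parent and repeat the full incubation. Finding it in three or four of four halo colonies will count as confirmation.

If the halos stay bare, I will report no resistance detected under these conditions. Tiny effects and essential genes would remain untested possibilities.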